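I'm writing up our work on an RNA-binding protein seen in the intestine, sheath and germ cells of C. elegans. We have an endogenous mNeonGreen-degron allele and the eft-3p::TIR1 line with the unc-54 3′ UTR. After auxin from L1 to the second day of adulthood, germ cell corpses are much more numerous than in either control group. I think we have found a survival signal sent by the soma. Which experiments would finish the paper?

First, find out whether those germ cells still contain your protein. Your driver can empty the germline pool despite its somatic design, and that alone might explain the corpses. This rests on limited evidence, and other groups' experience is mixed, so look directly.

Repeat your exact treatment with a separate germline marker. At the gonad midplane, average mNeonGreen across about three distal regions. Compute (test − background)/(reference − background), taking background from untagged worms with driver and marker, and the reference from tagged worms without TIR1. Untreated siblings may already be partly depleted, so measure them too.

Then count corpses and repeat the imaging with sun-1p::TIR1 for germ line, ges-1p::TIR1 for intestine and lim-7p::TIR1 for sheath. Extra corpses with sun-1p would show a germline role. No increase, despite depletion at least as deep as with eft-3p, would mean germline loss is insufficient. Back this up with germline-restricted and whole-animal RNAi.

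Propose somatic control only if somatic depletion adds corpses while germline fluorescence holds. For now, leave the tissue open.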